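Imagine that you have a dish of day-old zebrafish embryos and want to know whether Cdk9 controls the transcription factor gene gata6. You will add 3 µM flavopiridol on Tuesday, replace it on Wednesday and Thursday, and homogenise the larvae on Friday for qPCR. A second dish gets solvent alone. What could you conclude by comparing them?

A quick reading would say that Cdk9 represses gata6, and Friday's sample cannot support that. This transcript is at control levels after a day of drug and rises only afterwards. Its relative gata4 actually goes down before going up. And by Friday, Ser2 phosphorylation on polymerase II, the mark you meant to suppress, is normal again, for all your fresh solutions.

So collect on Tuesday too, a few hours after dosing. On both days, measure the transcript and the phosphorylation against solvent-treated siblings, using a reference RNA you have validated. Why measure both twice? Because in cancer cells given other CDK inhibitors, a message can bounce back within a day even while the mark stays low.

For direction, your most reasonable first try is the earliest sample in which the mark is down, followed by a genetic check, as this drug has other targets. And if gata6 moves only late? Then write that it rises with prolonged flavopiridol exposure, and leave repression out of your conclusion.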